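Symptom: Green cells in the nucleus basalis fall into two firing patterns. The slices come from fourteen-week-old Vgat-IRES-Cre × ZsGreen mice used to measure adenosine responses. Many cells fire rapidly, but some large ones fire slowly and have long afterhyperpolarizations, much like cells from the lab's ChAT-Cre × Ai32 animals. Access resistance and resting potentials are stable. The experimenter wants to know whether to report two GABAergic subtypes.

**Likely cause:** The slow cells may be cholinergic. Even transient developmental Cre switches this reporter on for good, and the Vgat cross can label the majority of basal forebrain cholinergic neurons. Green fluorescence alone therefore cannot establish a GABAergic subtype.

**Test:** Load slow cells with biocytin and stain them for ChAT.

**Remedy:** Switch to adult viral labeling, which marks very few cholinergic cells with this driver. Deliver about 30 nl of AAV10-hSyn-DIO-mCherry to Vgat-IRES-Cre mice around eight weeks old. Record after four weeks, avoiding the injection track. Validate the label by Vgat in situ hybridization beforehand. If injected Cre-negative littermates fluoresce, use a lower titer or a fresh batch.

**Related lines:** The ChAT cross need not be replaced automatically. Such crosses are typically highly specific here, on a par with virus. Findings are mixed across labs, however, so check either approach in your recording region. The number of cells positive for both ChAT and reporter, divided by the reporter-positive total, should reach 95%. Screen each Ai32 animal, and expect to exclude an occasional one for conspicuous off-target expression.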